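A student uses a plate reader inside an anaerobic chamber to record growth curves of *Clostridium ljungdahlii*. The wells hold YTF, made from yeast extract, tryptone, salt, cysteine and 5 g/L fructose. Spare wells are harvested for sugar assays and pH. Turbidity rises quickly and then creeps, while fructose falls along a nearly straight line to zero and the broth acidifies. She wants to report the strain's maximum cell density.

**1. Does using up the fructose show that the cells reached their potential?**

No. A straight decline means that consumption is constant, whereas freely multiplying cells consume ever faster. Something restricted growth while sugar remained. Acid is a tempting explanation, but ordinary YTF leaves this species short of iron.

**2. What should she put on her next plate?**

She should split one preculture among wells with 0, 5, 10 and 20 µM added iron(II), repeating the series with a second iron salt to exclude counter-ion effects. Sugar-free wells will reveal growth on the broth itself. If iron does nothing, she should try other nutrients individually, followed by tests of pH and product inhibition.

**3. Which density should she report?**

She should use wells whose sugar consumption accelerates until exhaustion, and state their iron dose. With 20 µM, she can expect roughly two-thirds more biomass in half the time. That estimate has little replication behind it, and ingredient lots vary, so her own wells must confirm it.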